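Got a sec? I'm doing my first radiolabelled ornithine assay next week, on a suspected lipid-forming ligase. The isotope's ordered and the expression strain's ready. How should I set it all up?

If it's a GH3-like ligase, start with lysate, since active enzyme can make nothing detectable in cells. Assuming carbon-14 ornithine:

1. Confirm your radiation training and waste arrangements, and rehearse without isotope.
2. Prepare expression and empty vector extracts (1.5 mg/mL protein), adding a known producer if available.
3. Dry 10 µL of 200 mM fatty acid with 100 µL of 0.1% Triton X-100, then sonicate in Tris. Try palmitate and the expected hydroxy acid separately, as the latter can work poorly.
4. Make up to 200 µL with 100 µL extract, 50 mM Tris (pH 8), 5 mM ATP, 10 mM MgCl₂ and 35 µM labelled ornithine. Incubate for an hour at 30°C.
5. Extract by Bligh and Dyer, and count both phases, because monoacylated products can partition poorly.
6. Run silica TLC in chloroform, methanol and water (65:25:4), then phosphorimage for one to three days.

Look for an ATP-dependent spot absent from the control, and keep unlabelled parallels for LC-MS identification.

For OlsB or OlsF types, label whole cells, which supply acyl-ACP. Induce 2 mL cultures in arginine-free minimal medium at OD 0.5, add 0.5 to 1 µCi per mL for four hours or overnight, then wash and extract. Trap the carbon dioxide, since decarboxylation can release label.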